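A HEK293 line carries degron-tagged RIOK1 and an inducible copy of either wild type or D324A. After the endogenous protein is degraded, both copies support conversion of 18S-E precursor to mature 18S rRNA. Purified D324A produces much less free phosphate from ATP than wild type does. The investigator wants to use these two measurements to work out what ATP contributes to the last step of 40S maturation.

Start from the cycle that generates both signals. The enzyme binds ATP, splits it with rate constant k₁ and releases the products with rate constant k₂. At saturating ATP, treating both steps as irreversible, the steady rate per enzyme is

v = k₁k₂/(k₁ + k₂).

The fraction that has split its first ATP by time t is

F = 1 − exp(−k₁t).

As k₂ approaches zero, v vanishes while F is unchanged. The phosphate assay follows v, but maturation could follow F if each particle has its own enzyme and needs one event. Low activity with full rescue therefore cannot show that catalysis is dispensable. The procedure follows from this.

1. Since the mutant was classified by v, check whether that assay could detect one turnover. A free-phosphate readout cannot if products stay bound.

2. Since particles purified through D324A may have reacted already, obtain uncleaved ones by depleting RPS26. Test restoring RPS26, because ATP alone stimulates them only partly.

3. To separate binding from splitting, give each protein buffer, ATP or AMP-PNP, initially at 1 mM nucleotide for an hour. Resolve the RNA ends on a denaturing gel after oligonucleotide-directed RNase H digestion. Compute M = mature/(mature + precursor), then subtract M in buffer.

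4. AMP-PNP effectively sets k₁ to zero, so a gain suggests that binding suffices. No gain is ambiguous, since the analogue may also bind differently.

5. To observe F, use alpha-labelled ATP in a single-turnover reaction and denature before counting ADP. Alternatively, identify the bound state by fitting ATP and ADP plus phospho-aspartate into a map. D324A density appears to fit the latter, although a map supplies no rate.

6. To test departure, measure particle-bound RIOK1 relative to a core protein. Accumulation on mature subunits indicates defective release.

The two original measurements imply only that repeated turnover appears unnecessary.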